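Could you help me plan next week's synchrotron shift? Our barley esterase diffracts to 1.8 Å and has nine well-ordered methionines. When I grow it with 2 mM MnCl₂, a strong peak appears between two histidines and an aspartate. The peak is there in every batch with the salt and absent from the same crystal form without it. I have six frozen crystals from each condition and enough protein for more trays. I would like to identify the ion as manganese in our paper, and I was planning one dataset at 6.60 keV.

The most important change is to measure across the zinc edge too. Zinc from reagents, labware or the protein generally binds these ligands more tightly than manganese, and it can dominate a site that fills only with MnCl₂. Even bracketing the manganese edge would miss it, because an equal mixture still gives a roughly threefold jump there.

1. Set up extra drops now with 1 mM MnCl₂, with and without 10 µM ZnCl₂. Avoid millimolar zinc, which may precipitate the protein. An empty site with dilute zinc alone would not exclude a mixture.
2. At the beamline, record emission spectra at about 12 keV from crystals grown with and without manganese. These list the candidates without locating them.
3. Scan each candidate's edge, always including zinc. On one crystal, collect low-dose data at 6.50, 6.60, 9.60 and 9.70 keV. Bracket any other detected metal too, using 7.07 and 7.17 keV for iron.
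4. Calculate anomalous difference maps with common phases and resolution. Correct for their differing noise using your methionines: A = f″(S) × site peak / mean sulfur peak. Take f″(S) as 0.8 near the manganese edge and 0.4 near the zinc edge.
5. Estimate occupancies as q(Mn) ≈ [A(6.60) − A(6.50)]/3.4 and q(Zn) ≈ [A(9.70) − A(9.60)]/3.4. You need the differences because manganese still contributes about 2.1 electrons at both zinc energies.
6. Repeat the measurements on the new crystals, and check that added zinc raises its relative signal.

If both edges show jumps, report a mixed site. The occupancies will be rough because sulfur peaks are weak and B-factors differ. Assign manganese alone only if adequate data show no competitor's jump, and call it provisional if you cannot get those data.

How often zinc intrudes is not established, so your own measurements must decide. They will not reveal its source or which metal binds in barley.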